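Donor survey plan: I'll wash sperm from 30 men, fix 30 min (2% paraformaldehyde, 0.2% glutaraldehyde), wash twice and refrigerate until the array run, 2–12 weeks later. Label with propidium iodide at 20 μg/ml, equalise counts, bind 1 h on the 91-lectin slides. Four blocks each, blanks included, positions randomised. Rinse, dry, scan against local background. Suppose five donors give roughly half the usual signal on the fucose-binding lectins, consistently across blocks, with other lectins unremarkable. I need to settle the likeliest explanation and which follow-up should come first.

With storage ranging from two to twelve weeks, the first thing to consider is whether the older samples lost surface glycans. Your fixative crosslinks the surface proteins and largely inactivates glycosidases, and fucosyl linkages are stable in cold, near-neutral buffer. Storage would have to halve fucose binding while sparing everything else, including the more labile sialic acids. Shedding or microbial growth should disturb several lectin families, so storage is an unlikely explanation.

Your signal also depends on propidium iodide staining per cell and on how many cells survive the rinse. However, weak staining or a counting error would lower signals across the array, and a local slide defect would not follow the same lectins through randomised blocks.

A selective reduction in five of thirty men fits a common inherited difference much better. Roughly a fifth of people in many populations are non-secretors, lacking functional FUT2, so you would expect about six in your group. FUT2 adds α1,2-linked fucose to glycans in secretions, including seminal plasma, and sperm acquire a coat of secreted glycoproteins that partly survives washing. Other fucosyltransferases remain active, making a partial reduction plausible. I would expect the largest drop on α1,2-preferring lectins such as UEA-I, a smaller one on broad binders such as AAL, and little change on core-fucose binders such as LCA.

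The likeliest explanation is therefore a real donor difference due to secretor status. First establish that status in all thirty men, by FUT2 genotyping that covers the null and weak alleles appropriate to their ancestry, or by testing saliva or retained seminal plasma for H antigen. A glance at storage dates costs nothing, but I would pursue a storage experiment or a fertility interpretation only if the low signals fail to track secretor status.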